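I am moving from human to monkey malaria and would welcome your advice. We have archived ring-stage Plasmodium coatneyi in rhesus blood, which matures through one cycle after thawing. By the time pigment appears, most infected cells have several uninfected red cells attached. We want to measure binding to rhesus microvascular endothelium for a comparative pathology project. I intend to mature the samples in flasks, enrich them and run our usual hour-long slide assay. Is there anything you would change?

I would let them mature on the endothelium itself. Those clusters are rosettes. In P. falciparum, rosettes seem to hide the infected surface, and enrichment leaves infected cells clumping together, so your plan could miss real adhesion.

First, use smears to establish that your parasites develop normally in endothelial medium without heparin. Then layer unpurified rings over monolayers on eight-well slides, using 500 µL at 1% hematocrit and as near 5% parasitemia as the samples allow. Keep them at 37°C in 5% CO₂ overnight, until they are pigmented. This lets them touch down before rosettes develop.

Assume that attachment will be too delicate for rinsing. Lift off the chambers, turn each slide over onto supports in warm, bicarbonate-free RPMI at pH 7.2, and allow 30 minutes for free cells to fall. Fix, stain and count at least ten fields chosen beforehand.

Findings are mixed even for falciparum, and your species is an extrapolation. Check it by maturing half of one sample in a flask, assaying that half for an hour and washing both by gravity.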